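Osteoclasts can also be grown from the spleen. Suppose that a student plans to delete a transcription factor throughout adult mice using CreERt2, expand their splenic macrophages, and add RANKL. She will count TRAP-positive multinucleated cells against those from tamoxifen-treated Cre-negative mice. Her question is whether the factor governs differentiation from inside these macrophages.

That comparison alone cannot locate the factor's action. With marrow, deletion in the animal can produce a phenotype that deletion in cultured macrophages does not reproduce, so spleen deserves the same check.

She should also isolate macrophages from undosed mice of both genotypes, apply 4-hydroxytamoxifen or vehicle, verify gene loss, and then differentiate them. Finding the phenotype by both routes supports an intrinsic role. Finding it only after deletion in vivo means no detectable role from macrophages onward, with earlier progenitors still candidates. Without the second experiment, she should report only altered splenic osteoclast-forming capacity.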